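Eggs from an inbred fly stock may stall before completing their first nuclear division. If that stock is the sole control for a maternal mutation, both groups hatch poorly, for different reasons, and the mutation seems harmless.

Another fly stock, used to express a blocker in glia, can stop nerve-muscle junctions from being dismantled even with no blocker present. The cause is unknown, but the blocker gets too much credit. An unexamined background can thus shrink or enlarge an apparent effect.

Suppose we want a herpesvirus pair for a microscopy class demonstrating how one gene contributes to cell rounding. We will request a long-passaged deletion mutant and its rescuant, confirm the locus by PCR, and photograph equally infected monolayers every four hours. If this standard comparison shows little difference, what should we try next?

| Flies | Viruses |
|---|---|
| Stock presumed normal | Genomes unread beyond the target |
| Control hatches badly | Rescuant might round cells poorly |
| Background mimics the blocker | Second mutation might mimic gene loss |

The second row could make us dismiss a real function. The third warns that adjusting conditions until a difference appears could showcase the wrong mutation.

First test whether the pair is really matched, since the right alleles at the target can conceal a dozen or more protein-altering differences elsewhere. Sequence the entire genomes of the classroom stocks and compare their variants. If they match outside the deletion, accept that its effect is small under these conditions. If not, obtain a pair derived from one clone, sequence that as well, and repeat the time course.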